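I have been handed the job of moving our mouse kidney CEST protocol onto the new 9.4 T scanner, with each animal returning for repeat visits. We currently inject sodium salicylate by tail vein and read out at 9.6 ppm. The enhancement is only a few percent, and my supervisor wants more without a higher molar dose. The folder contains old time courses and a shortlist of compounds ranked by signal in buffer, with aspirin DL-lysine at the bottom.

What catches my eye is that the lowest-ranked compound becomes salicylate within minutes of meeting blood and liver esterases. Buffer cannot reveal that, or tell me how much reaches a kidney. Our present injection sets no ceiling, because a quickly cleaved precursor may be delivered better. I can reasonably hope for a steeper rise and about triple the contrast.

I'll use the repeat visits for a crossover, randomizing order and allowing washout. Each mouse gets 100 µL of fresh 300 mM aspirin DL-lysine on one visit and equimolar sodium salicylate on another. First I need to confirm that roughly 240 mg/kg of aspirin is tolerated.

After B0 mapping and baselines, I'll scan for 70 minutes with 3-second, 6 µT saturation. My readout is 1 − saturated/unsaturated signal at +9.6 ppm, minus baseline, compared around the 30–40 minute peak. A quick early look would hide the difference.

Support for the threefold figure is slim and comes from 11.7 T, so I'll switch only if our paired curves agree.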